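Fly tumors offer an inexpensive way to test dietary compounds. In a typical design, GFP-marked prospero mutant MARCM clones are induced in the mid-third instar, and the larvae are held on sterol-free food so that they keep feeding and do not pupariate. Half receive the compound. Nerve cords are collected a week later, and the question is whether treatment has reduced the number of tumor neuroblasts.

Score this assay with a Miranda antibody. Within about a week, these neuroblasts become quiescent-like, and many lose GFP while retaining Miranda, so even untreated tumors can appear to regress. Image whole cords, outline contiguous clusters of Miranda-positive cells beyond the normal solitary neuroblasts, and count every member regardless of GFP. Compare treatments on those totals. Report the GFP-positive share separately for each group, since the compound might alter it. This cluster definition lacks validation by independent lineage tracing, so verify that uninduced larvae have no clusters.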